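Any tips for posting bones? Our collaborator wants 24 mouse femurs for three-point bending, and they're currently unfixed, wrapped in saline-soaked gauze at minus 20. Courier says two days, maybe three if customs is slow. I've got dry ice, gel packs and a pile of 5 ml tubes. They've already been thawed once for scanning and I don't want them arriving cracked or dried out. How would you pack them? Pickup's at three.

Send them on dry ice. Gel packs won't keep them frozen for three days, and it's best to avoid another thaw, although the one for scanning should matter little.

Keep the bones frozen in their gauze and put each in a labelled, prechilled 5 ml tube, ideally polypropylene with a screw cap. Pad with extra gauze so nothing rattles, but don't top up with saline or force a frozen bundle in. Any that won't fit can go in small sealed bags inside a rigid container. Bag the tubes with absorbent paper and box them so the dry ice can't batter them.

Use a thick polystyrene shipper in a cardboard outer, with about 10 kg of dry ice surrounding the samples, and fill the headspace with paper. Leave it able to vent, and never put dry ice inside sealed tubes or bags.

Ring the courier now to confirm they accept dry ice on that route. You'll need a Class 9 label, UN1845 and the net dry ice weight, plus a customs invoice (non-infectious mouse bones for research, if accurate) and any import permit. If paperwork is missing or transit spans a weekend, hold them until Monday.

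Email your collaborator the tracking number, sample list and thaw history, and ask them to store the bones at minus 20 and thaw in saline on testing day.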